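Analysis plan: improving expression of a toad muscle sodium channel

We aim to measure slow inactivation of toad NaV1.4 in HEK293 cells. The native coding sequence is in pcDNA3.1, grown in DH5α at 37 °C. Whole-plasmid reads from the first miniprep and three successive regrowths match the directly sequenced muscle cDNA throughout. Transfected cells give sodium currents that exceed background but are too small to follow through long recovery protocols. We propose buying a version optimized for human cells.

The choice of design depends on whether bacteria can maintain the gene. When a sodium channel sequence deletes or rearranges in E. coli, ordinary optimization may leave it unstable, and there is reason to resynthesize it with synonymous codons as different from the original as possible. Our plasmid has remained intact through repeated growth. We have no instability to cure, so we will use conventional optimization to try to improve expression.

1. We will submit the verified coding sequence to the supplier's standard optimizer for human cells, keeping the vector and translation start context unchanged.

2. Before ordering, we will translate the proposed design and confirm that every amino acid matches the native protein.

3. We will grow the delivered plasmid under our usual conditions. As with any new construct, we will confirm that it survives regrowth, and we will digest and fully sequence each preparation used for transfection.

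4. We will transfect equal amounts of native and optimized plasmid in parallel, with a fluorescent marker. Mock-transfected cells will be included on each of several independent transfection days.

5. We will divide each cell's peak sodium current by its capacitance to obtain current density in pA/pF, and compare the groups while accounting for transfection day.

6. We will adopt the optimized construct if it gives currents large enough for the recovery protocols while allowing good voltage control. We will then plot the recovered fraction of current against recovery time and fit the time constants.

Optimization does not guarantee larger currents, and frog and toad channels may express modestly in human cells even from a correct plasmid. If the sequence is intact and the signal remains small, we will adjust transfection and culture conditions. We would reconsider the design for stability only if independent clones began to show deletions or rearrangements.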